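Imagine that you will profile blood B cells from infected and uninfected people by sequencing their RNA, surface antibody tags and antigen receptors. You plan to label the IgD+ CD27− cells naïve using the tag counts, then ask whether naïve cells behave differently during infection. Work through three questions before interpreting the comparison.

Data like these come from counting DNA tags on bound antibodies, after which software groups cells by their signals. The label "naïve" is an inference from those signals.

**1. Why might the groups differ even if their naïve cells do not?**

Roughly 30% of this computational gate can consist of cells that the combined data classify as memory. Their share can vary with disease and move the gate's average expression. Results are not uniform across labs, and limited evidence suggests that fluorescence-sorted naïve cells from healthy adults are far cleaner. The discrepancy is unexplained, so you have to check your own gate.

**2. How do you find out what the gate holds?**

Begin with ordinary gates and verify that CD27 distinguishes an IgD+ CD27+ population, using a fluorescence-minus-one control for any fluorescent version of the panel. Viewing the selected cells on those axes again only repeats the selection.

The decisive step is to read heavy chains from a few donors in each group, with memory fractions serving as positive controls. Note both isotype and mutation number for every sequence. Unswitched memory escapes an isotype check, while light mutation by itself is insufficient evidence of contamination.

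**3. What should you do with the answer?**

When memory-like sequences are plentiful, inspect the staining first. Next, test non-linear gates that keep the CD20-low/mid, CD24-low/mid, CD21-mid part of the naïve population, and remeasure purity and yield. Computationally, they can eliminate around one contaminant in three without lessening the association with disease. They also remove cells you may want, and their value in fluorescence sorting is not established.

When contamination differs between groups, determine it per donor and run sensitivity analyses, or confirm the finding in individually classified cells, before calling it intrinsic. When all groups are unswitched and nearly unmutated, keep the ordinary gates and run the comparison.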